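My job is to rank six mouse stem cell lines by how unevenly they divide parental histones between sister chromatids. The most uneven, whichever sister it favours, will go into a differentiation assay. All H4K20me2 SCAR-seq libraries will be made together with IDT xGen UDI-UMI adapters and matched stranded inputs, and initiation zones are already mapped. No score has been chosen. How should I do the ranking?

Any score will compare strands, so I should consider whether reads could be credited to the opposite one. These adapters reportedly read out the complement of the nascent strand, for unexplained reasons, and naming the favoured strand would call for (R − F)/(R + F) and a known control.

But that error only harms a conclusion that uses the sign. Exchanging F and R leaves the magnitude untouched, and magnitude is all I have been asked for. The same line wins either way.

I will calculate the ordinary (F − R)/(F + R) in smoothed, input-subtracted 1 kb windows and average around initiation zones. Then I will rank the lines by the absolute difference between their right and left flanks.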